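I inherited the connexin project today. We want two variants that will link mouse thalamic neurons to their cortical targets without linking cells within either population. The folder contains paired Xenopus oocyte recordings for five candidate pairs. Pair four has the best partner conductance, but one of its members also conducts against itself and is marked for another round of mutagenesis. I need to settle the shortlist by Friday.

These traces come from pressing two RNA-injected frog cells together, so they tell me what docks in that host. A variant can self-couple there without detectably doing so in mammalian cells. Mutating pair four now could spoil a usable protein. The evidence for this is thin and the cause unknown, so I must test ours.

I'll mix HEK293FT populations carrying green and far-red connexin fusions, testing each variant against itself, its partner, Cx36 and Cx43 in about six replicates. My score is 100 × dual-labelled cells / transfected cells, excluding doublets, compared with known incompatible pairs. I also need membrane images, because a trafficking failure would look reassuringly negative.

Then I'll dual-patch Cx43/Cx45 knockout cells, starting with ten pairs per condition. Pair four stays if the partners conduct and both self-pairings match untransfected background tightly enough to exclude meaningful leakage. Unwanted coupling in these cells would justify the mutagenesis.

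Friday's list will say "awaiting mammalian results". Our eventual mouse work will need each variant alone on both sides of the projection.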